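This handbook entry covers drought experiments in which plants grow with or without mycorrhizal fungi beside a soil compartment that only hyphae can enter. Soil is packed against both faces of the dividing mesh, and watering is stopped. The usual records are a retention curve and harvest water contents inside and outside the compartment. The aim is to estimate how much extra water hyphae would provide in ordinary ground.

In drying loam, mesh can act like a partial air gap, so extra depletion may only reflect hyphae restoring normal flow.

1. Dry saturated, fungus-free cores from above, with and without mid-height mesh, to isolate its effect.
2. Log potentials above and below mid-height, because retention curves can miss barriers.
3. Convert each pot's outside moisture to potential and match it to the upper readings. The lower readings, converted back, predict compartment moisture.
4. Compare both treatments with both predictions. If controls match the mesh prediction, only drying beyond the no-mesh prediction suggests added benefit.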